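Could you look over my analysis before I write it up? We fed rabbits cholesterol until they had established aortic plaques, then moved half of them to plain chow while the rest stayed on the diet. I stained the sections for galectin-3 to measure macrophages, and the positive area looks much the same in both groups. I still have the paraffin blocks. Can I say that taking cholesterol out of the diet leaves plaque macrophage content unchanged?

You cannot say that yet. Only some plaque macrophages stain for galectin-3, and their share rises after cholesterol withdrawal. Your chow group could have fewer macrophages, with more of them staining, and give the same signal.

Go back to the blocks and measure total macrophage content with RAM11, the broad marker for rabbits. That comparison answers your question. Co-stain for galectin-3 with a nuclear counterstain, or use adjacent sections, and count across the whole plaque in three to five sections per rabbit.

For each animal, divide the double-positive cells by all RAM11-positive cells. Report this fraction, f, separately as macrophage phenotype. Your chow-to-cholesterol galectin-3 ratio, multiplied by f(cholesterol)/f(chow), should roughly match the RAM11 ratio. Use your own fractions, and treat this only as a cross-check, since areas and counts differ.

Until then, call your result galectin-3-positive area and say that total macrophage content is undetermined. If you also want to discuss stability, measure collagen, smooth muscle and necrotic core first.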